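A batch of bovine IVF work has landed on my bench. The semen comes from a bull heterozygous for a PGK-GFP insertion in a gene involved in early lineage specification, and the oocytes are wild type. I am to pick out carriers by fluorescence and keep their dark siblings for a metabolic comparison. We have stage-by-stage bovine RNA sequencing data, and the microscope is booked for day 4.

Whether day 4 works may depend mostly on the host gene. In mice, supposedly constitutive PGK cassettes can light up around the 8-cell stage at Pou5f1 yet remain faint until the blastocyst at Sox2. If our locus is a late one, my dark group on day 4 could be about half carriers.

I cannot borrow the mouse calendar, since major genome activation in cattle comes later, at roughly 8 to 16 cells. I will use the bovine data to find when embryonic transcription of this particular gene becomes strong, setting aside oocyte stores and low-level reads, and provisionally book imaging around that stage.

My expected green fraction is 0.5 × d, where d is the proportion of carriers that are detectable. I will start with d near zero before onset and near one afterwards, allowing for dim embryos in between.

This extrapolates from limited mouse evidence, so I need to measure d. I will follow singly cultured embryos beside wild-type ones, genotype them, and sort future batches at the first stage giving clean separation.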